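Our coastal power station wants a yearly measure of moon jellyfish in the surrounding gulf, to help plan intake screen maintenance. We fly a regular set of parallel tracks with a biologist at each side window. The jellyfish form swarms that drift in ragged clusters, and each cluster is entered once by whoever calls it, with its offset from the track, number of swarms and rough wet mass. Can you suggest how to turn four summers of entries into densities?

A quick run through distance-sampling software could report more jellyfish than your observations support. A cluster under the aircraft may be entered in halves by your two biologists, while a far one stays whole. The software interprets the shortage of small, distant entries as missed jellyfish and scales everything upward. Neither a good fit nor a cluster-size term protects you.

Start by cutting the offsets into equal intervals. For each, chart the entries, swarms per entry, summed swarms and summed wet mass, by summer and combined. Rely on the two sums, since they don't depend on how swarms were bundled.

Where the sums show no decline, apply no distance correction. Take the outer edge of that range as the strip half-width, and divide the mass inside by twice that width times the track length searched. Resample whole tracks for intervals and to see whether one giant bloom is masking a drop. Should the sums fade with distance, use a slimmer strip or estimate detection for individual swarms.

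Adjust for observer and sea conditions before comparing summers, and present the figures as an index, because deeper jellyfish are invisible from the air.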